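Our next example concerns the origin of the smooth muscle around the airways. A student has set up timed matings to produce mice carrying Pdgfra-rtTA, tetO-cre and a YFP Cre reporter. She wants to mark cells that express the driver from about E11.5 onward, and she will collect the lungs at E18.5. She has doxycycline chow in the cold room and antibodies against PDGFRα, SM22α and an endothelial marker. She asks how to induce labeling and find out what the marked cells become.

The standard choice is to feed the mother doxycycline chow, and its weakness appears when labeling must begin at birth. Newborns eat no chow and probably get too little drug from milk. In that setting, you inject each pup intraperitoneally with 100 mg/kg at P0 and then keep the dam on the medicated diet.

Now look at this student's dates. Her window closes at E18.5, so all of it falls within pregnancy. The drug reaches the embryos across the placenta, and milk plays no part. Maternal chow alone is effective here, and she should go ahead with it.

She switches the pregnant females to doxycycline chow at E11.5 and leaves them on it until collection. She keeps another female on ordinary food, so that embryos of the same genotype reveal any background labeling. For efficiency, she counts the share of PDGFRα-positive cells that carry YFP. For fate, she counts the share of YFP cells that carry each differentiation marker. Her endothelial stain is worth including, because prenatal induction with this driver can capture some endothelium.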